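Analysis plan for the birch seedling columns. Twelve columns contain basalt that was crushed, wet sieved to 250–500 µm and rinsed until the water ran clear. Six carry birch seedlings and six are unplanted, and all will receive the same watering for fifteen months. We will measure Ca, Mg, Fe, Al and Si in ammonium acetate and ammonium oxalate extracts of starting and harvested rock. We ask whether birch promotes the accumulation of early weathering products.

For each element and reagent, the primary outcome will be the planted mean minus the unplanted mean at month fifteen, with a confidence interval. We will interpret it as a relative effect on extractability.

Starting and harvested pools will appear side by side, named by reagent. Their difference will not be treated as secondary formation, because washed, newly crushed basalt can lose more extractability during leaching than new products add. A negative change will therefore not exclude precipitation. Formation will be reported as unresolved unless grain imaging and extract element ratios independently support it.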